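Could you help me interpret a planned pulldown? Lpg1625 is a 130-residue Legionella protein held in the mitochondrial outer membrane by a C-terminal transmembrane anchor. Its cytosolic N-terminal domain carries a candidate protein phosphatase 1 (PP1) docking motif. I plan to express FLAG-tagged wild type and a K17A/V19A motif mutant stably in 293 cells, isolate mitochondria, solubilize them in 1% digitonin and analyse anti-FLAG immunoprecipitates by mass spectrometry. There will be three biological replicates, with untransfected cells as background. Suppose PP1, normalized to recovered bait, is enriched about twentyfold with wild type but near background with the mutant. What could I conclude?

PP1 binds many of its partners through a short RVxF-type motif, in which a valine and an aromatic residue fit into a hydrophobic groove away from the active site, helped by a preceding basic residue. Replacing the lysine and valine with alanines is a standard way to disable that contact. A tail-anchored protein, meanwhile, is directed to its membrane by its C-terminal transmembrane segment and the flanking residues.

Could the mutant have lost PP1 simply by going to the wrong place? That would require residues 17 and 19 to control targeting, yet they lie roughly 90 residues from an unchanged anchor. You are also recovering the bait from isolated mitochondria and normalizing to it. If less mutant reached that fraction, you would see less bait, whereas your result is a loss of PP1 per unit of bait recovered. Mistargeting is therefore not a credible explanation.

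You could conclude that Lpg1625 associates with PP1 in the mitochondrial fraction and that this association depends on the candidate docking motif. Consistent twentyfold enrichment across three replicates, falling to near background after two substitutions, is strong evidence of specificity, since both baits share the same tag and anchor. The most likely interpretation is that Lpg1625 docks PP1 directly through this motif, recruiting it to the cytosolic face of the outer membrane. Formal proof of direct binding would come from purified proteins.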